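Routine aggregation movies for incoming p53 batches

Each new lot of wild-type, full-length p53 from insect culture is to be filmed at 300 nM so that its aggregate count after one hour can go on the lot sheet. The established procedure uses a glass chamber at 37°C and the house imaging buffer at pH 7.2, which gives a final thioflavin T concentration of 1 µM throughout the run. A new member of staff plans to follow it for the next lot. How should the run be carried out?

Follow the established procedure. ThT leads to underestimates with this protein when reactions contain 10 or 20 µM, as they may if someone borrows a staining or plate-reader recipe. The house buffer supplies 1 µM, which shows individual aggregates without significantly changing how they form. Whether higher doses restrict growth or simply hide particles makes no difference to this run.

1. Confirm the identity and concentration of the lot. The house dose is suitable for this insect-derived protein between 100 nM and 1 µM, so a 300 nM reaction is comfortably covered.
2. Bring the stage, chamber and buffer to 37°C. Aggregation depends on temperature, and a cold start would make lots harder to compare.
3. Image a chamber of house buffer without protein. This records the background and exposes fluorescent dirt that could be mistaken for aggregates.
4. Dilute the protein to 300 nM with ThT at its normal final concentration, mix gently, and start the timer. Consistent handling keeps differences in mixing from appearing as differences between lots.
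5. Film for one hour with the saved illumination and exposure settings, keeping the chamber covered. Fixed settings keep detection comparable, and the cover limits evaporation.
6. Count particles in several fields chosen by position, using the standard threshold. Choosing fields by eye tends to favor crowded ones.
7. Subtract the mean blank count, and repeat the run in replicate chambers. Separate chambers show how reproducible the result is.
8. Record the protein and dye concentrations with the result, so that later users can see which conditions it describes.

A different variant, expression host, protein concentration or dye dose would call for a comparison with a reaction grown without dye. This job changes none of them, so use the house buffer as supplied and enter the count on the lot sheet.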